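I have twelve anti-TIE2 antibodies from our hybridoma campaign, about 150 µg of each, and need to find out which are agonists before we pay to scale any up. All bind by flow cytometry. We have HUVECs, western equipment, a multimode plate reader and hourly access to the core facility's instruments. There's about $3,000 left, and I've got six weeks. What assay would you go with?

I'd measure phospho-AKT (Ser473) in HUVECs with a 96-well assay, then confirm the hits at TIE2. AKT amplifies the receptor signal, so it catches weak agonists and uses little antibody. Choose HTRF if your reader or the core's supports it, or otherwise a sandwich ELISA.

1. Spend week one establishing the Ang1 response. Grow early-passage cells to confluence, rest them for 3 to 4 hours in basal medium with 0.5% serum, and try 500 ng/mL Ang1 for 10, 20 and 30 minutes. Aim for at least threefold over vehicle.

2. In weeks two and three, screen at 0.1, 1 and 10 µg/mL in duplicate, alone and premixed with anti-mouse Fc F(ab')2 (assuming mouse hybridomas), since many TIE2 antibodies only activate when clustered. Put vehicle, Ang1, isotype and crosslinked isotype on every plate. Two runs at 50 µL per well take four plates and under 10 µg of each antibody.

3. In week four, run eight-point curves on the hits. Rank by maximum response as well as potency, and watch for a decline at high doses, where antibodies can bind with only one arm.

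4. In week five, check that TIE2 siRNA abolishes the response, and try a TIE2 IP/phosphotyrosine blot on the best two or three. A faint blot shouldn't disqualify a clone that passes the knockdown test. Blots dilute activation confined to cell-cell junctions, so if you need direct evidence, try imaging the junctional ratio of phospho-TIE2 to total TIE2, though antibodies may not localize the receptor as angiopoietins do. You have a spare week for that.

Allow roughly $2,000 for detection and the remainder for Ang1, crosslinker and siRNA, but get quotes first. If kits cost too much, phospho-AKT westerns at 10 µg/mL, with and without crosslinker, are quite manageable for twelve clones. If the AKT window is poor, image FOXO1 nuclear exit at the core.

Before paying for scale-up, run about 20 µg of each finalist on analytical SEC and check endotoxin. Aggregates can create agonism that disappears in a cleaner batch. Favor monomeric clones that work alone, since those needing crosslinker will probably require a multivalent format.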